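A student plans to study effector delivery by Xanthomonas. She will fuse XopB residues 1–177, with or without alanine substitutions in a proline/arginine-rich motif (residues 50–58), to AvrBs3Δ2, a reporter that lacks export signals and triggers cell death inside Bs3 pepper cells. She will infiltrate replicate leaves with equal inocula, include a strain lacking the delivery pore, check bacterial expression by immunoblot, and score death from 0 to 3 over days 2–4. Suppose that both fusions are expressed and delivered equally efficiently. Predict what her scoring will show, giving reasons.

Both fusions should produce similar cell death, with scores rising from low or moderate on day 2 towards 2–3 by days 3–4. The strain lacking the delivery pore should stay at about 0.

The XopB fragment supplies the export signal that AvrBs3Δ2 lacks. Once inside a pepper cell, the reporter enters the nucleus, binds the Bs3 promoter and activates transcription, causing hypersensitive death. Equal delivery therefore gives equal induction, provided the two reporters work equally well.

Could the alanines weaken the reporter after it arrives? They would have to destabilise or mislocalise the whole fusion. However, they alter only a short stretch of the attached XopB leader, while the DNA-binding repeats, nuclear localisation signals and activation domain are identical. AvrBs3Δ2 tolerates a variety of N-terminal partners, so an effect large enough to shift a coarse score is unlikely.

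Without the pore, the protein is made but cannot enter plant cells. She should see comparable immunoblot bands, pore-dependent death, and no consistent difference between the wild-type and mutant fusions.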